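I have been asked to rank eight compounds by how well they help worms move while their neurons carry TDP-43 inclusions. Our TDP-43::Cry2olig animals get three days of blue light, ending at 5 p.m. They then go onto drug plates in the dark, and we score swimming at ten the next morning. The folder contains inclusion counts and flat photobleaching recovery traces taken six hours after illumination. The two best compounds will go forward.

My ranking needs inclusions at hour seventeen, and the folder stops at hour six. These inclusions can be immobile then and still dissolve around hour twelve, with fluorescence eventually becoming mainly nuclear. A minute of bleaching data cannot reveal such slow loss. I could end up selecting drugs for recovery from old damage.

The biggest fix is to end illumination on the morning of testing, dose immediately and finish within six hours. I will image siblings from each treatment while scoring.

Longer dosing needs a measured lifetime, especially since twelve hours is a rough figure and labs report mixed results. I will count inclusions along 20 micrometers of neurite at 0, 1, 6, 12, 16 and 24 hours, using fresh animals because imaging can reactivate Cry2olig. From each mean I will subtract the age-matched unlit mean, then divide by that difference at time zero. Testing belongs where this fraction stays near one.

Each compound also needs vehicle, unlit fusion and illuminated Cry2olig-only comparisons. Any overnight run gets labeled as a recovery experiment.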